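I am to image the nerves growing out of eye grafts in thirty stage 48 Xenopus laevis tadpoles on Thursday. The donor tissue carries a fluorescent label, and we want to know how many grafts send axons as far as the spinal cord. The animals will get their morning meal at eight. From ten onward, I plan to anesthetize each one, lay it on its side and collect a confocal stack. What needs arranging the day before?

These are fed stage 48 tadpoles in a vision project, so I should think about that morning meal. It would matter if I were asking them to follow a rotating pattern. People who run that test find that satiated animals often swim too little to be given a direction, although it hasn't been shown that fullness is the cause. For that job I would take the food away 24 hours ahead. For training them to avoid red light I would feed before and throughout, since the same kind of hands-on experience says that hungry tadpoles don't learn the task.

On Thursday, though, every animal will be anesthetized. My result is the path of labeled axons in an image, and I can trace that whether or not the tadpole would have swum or learned anything that morning. A fast has nothing to fix here.

So Wednesday's jobs are to confirm the microscope booking, check the anesthetic supply and label the recovery dishes. The tadpoles get their meal at eight as usual, and I start imaging at ten.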